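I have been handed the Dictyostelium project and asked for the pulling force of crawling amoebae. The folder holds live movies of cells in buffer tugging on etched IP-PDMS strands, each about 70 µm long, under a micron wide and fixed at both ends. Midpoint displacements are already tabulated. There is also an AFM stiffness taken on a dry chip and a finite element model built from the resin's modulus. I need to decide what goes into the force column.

I should remeasure the sideways midspan stiffness by AFM under buffer, then multiply it by each displacement. Simply submerging strands like these can cut their stiffness about sixfold, so the existing value would inflate my forces. The model cannot replace or adjust that measurement, since calculations lacking prestress can come out three to eight times softer than the wet strand. Until I get instrument time, I will divide the dry stiffness by six and mark everything provisional. That factor rests on one design and process, so ours may differ.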